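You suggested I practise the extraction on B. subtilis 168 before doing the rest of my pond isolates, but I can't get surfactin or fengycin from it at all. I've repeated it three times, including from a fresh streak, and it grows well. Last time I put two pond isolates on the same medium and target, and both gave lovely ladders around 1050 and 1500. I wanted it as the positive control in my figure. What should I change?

Change the strain. B. subtilis 168 was the wrong suggestion for this, and I'm sorry it cost you three attempts. It carries the surfactin and fengycin (plipastatin) gene clusters, but has a frameshift in sfp, whose product activates both synthetases, so no change of medium or extraction will help. Your pond isolate ladders fit those two families and show that your method works.

For the figure, I would do the following:

1. Get a documented producer. B. velezensis FZB42 (DSM 23117) makes surfactin, fengycin and bacillomycin D. If you need B. subtilis itself, use NCIB 3610, which has intact sfp.

2. Keep 168 as your negative control, alongside a medium blank. The spectra you already have are useful for this.

3. Carry on screening now, with one of the two good isolates as a working positive. Freeze a glycerol stock and aliquots of its extract, then grow the final controls and isolates together for the figure.

If you can't get a strain in time, spot purchased surfactin and fengycin beside that isolate. Look for sodiated surfactins near m/z 1030.6, 1044.7 and 1058.7, and protonated fengycins near 1463.8, 1477.8 and 1505.9. Iturins overlap the surfactin region, so confirm a main peak from each ladder by MS/MS, or label the assignments as putative.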